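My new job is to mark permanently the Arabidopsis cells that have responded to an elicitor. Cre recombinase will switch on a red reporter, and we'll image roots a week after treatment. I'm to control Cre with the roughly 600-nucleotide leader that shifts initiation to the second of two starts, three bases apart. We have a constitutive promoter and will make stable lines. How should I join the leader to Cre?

An irreversible readout adds up everything that happens during the supposed off period. Since off generally means low, even rare events can eventually dominate. I remember that bacterial T7 promoters never quite shut down, however much repressor is supplied, so models that ignore the remainder promise too much control.

My first instinct is to add one base, making the first start an out-of-frame decoy. But that decoy would be my imperfect repressor. This design expresses at rest, probably because some ribosomes run past it. Cre could then mark cells throughout development, and I'd count them as responders.

I'll therefore build in a strong Kozak context at the first start, with a purine at −3, plus five histidine codons as a spacer, plus the frameshifting base. That leaves 19 bases between starts. I couldn't have deduced it, but this leader needs both context and spacer, and still induces without its native downstream coding sequence. I'll keep the leader whole and exclude extra starts and decoy-frame stops before Cre. Because Cre may reveal leak that fluorescence misses, I'll accept only lines whose mock-treated roots stay unmarked all week.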